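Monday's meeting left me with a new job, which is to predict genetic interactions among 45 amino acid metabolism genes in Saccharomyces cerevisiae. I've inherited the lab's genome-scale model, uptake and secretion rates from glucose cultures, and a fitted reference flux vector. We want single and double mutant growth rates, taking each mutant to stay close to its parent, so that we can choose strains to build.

My biggest decision is how to define closeness. MOMA is tempting, but both its linear and quadratic forms add up flux deviations. If I multiplied one equation through by 100, its flux would shrink a hundredfold and become cheap to change. I could get different lethal pairs from the same biology.

Turnover avoids this because coefficient and flux compensate exactly. After splitting reversible reactions in the matrix S and reference w, I'll define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all intracellular metabolites, including cofactors. Each mutant gets the nonnegative v that minimizes Σₘ|tₘ(v) − tₘ(w)|, with Sv = 0, bounds respected and lost reactions shut. Biomass flux gives me growth.

Should anyone want individual fluxes, I'll freeze that optimum and break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ. I must also watch for reactions running both ways to manufacture turnover.

The reference worries me next, since exchange rates seldom fix internal routes. I'll ask about carbon-13 data, rerun with equally good fits and flag calls that move.

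The accuracy evidence is slim, so I'll also run flux balance analysis and build candidates from both. Most true interactions will probably escape them.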